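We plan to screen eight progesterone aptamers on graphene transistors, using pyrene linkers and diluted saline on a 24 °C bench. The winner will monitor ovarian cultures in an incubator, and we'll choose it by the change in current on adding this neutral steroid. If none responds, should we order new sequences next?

Your screen probably asks each candidate to do two things, to bind and then to move. Any test with a second demand loses candidates that meet only the first. In cochlear-implant users, for unknown reasons, the brain's response to the onset of modulation can vanish while another EEG measure shows that the modulation is still encoded.

Progesterone brings no charge, so your signal probably needs the DNA to rearrange, and you could discard good binders. On hydrogel electrochemical transistors, temperature can erase a cortisol aptamer's signal while binding persists, or reverse it. On graphene that is only a suspicion, but test it before ordering.

Titrate the same eight at 18, 21, 25, 30, 35 and 37 °C, in triplicate with a nonbinding strand. Keep reproducible, dose-dependent responses of either sign, and establish the winner's direction and calibration in culture medium at incubator temperature.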